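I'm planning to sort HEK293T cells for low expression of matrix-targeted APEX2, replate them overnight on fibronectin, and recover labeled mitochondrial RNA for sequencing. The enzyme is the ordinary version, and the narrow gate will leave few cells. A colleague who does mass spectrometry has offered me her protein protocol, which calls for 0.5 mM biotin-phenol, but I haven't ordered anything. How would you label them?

You have a small sample and a method tuned on another class of molecule. When a reagent's concentration limits how much gets tagged, people with abundant material may never notice, and the number passes from protocol to protocol unchallenged. The cost appears when somebody cannot scale up.

With sorted cells, that somebody is you. The customary protein dose leaves recoverable RNA behind, so you risk thin libraries and might decide, wrongly, that low expressers are unusable.

Order biotin-aniline and start at 5 mM. It brings down more RNA without apparent loss of specificity, whereas your colleague's probe at that strength adds substantially to off-target capture. Why they differ is unsettled, though aniline radicals may be quenched sooner. After 30 minutes at 37°C, pulse with 1 mM hydrogen peroxide for 10 seconds. Wash three times in quencher (10 mM ascorbate, 10 mM azide, 5 mM Trolox) and extract without delay.

The evidence for dose alone is firmest with the L242F variant, so measure your own gain on spare cells at 0.5 and 5 mM. Take 5 mM forward if mitochondrial RNA recovery improves and its margin over a nuclear transcript is preserved.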